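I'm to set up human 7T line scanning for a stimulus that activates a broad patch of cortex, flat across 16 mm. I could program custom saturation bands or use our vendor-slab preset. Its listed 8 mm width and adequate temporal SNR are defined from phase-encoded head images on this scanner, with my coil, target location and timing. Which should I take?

The preset leaves a narrow strip between thick suppressed regions, which makes me pause. Thick selections have gradual edges, so a console gap can badly understate the surviving width. On some scanners, the slabs must even overlap to give 8 mm, at a cost in signal.

To mislead me, though, that number would have to be a console setting. It is the width of the imaged line under my conditions, soft edges included, and my cortex is flat and active across twice that distance. Custom bands could reach about 4 mm, but would add programming and RF heating for narrowness I don't need. I'll use the preset unchanged, with the routine session image for width, centring and fat.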